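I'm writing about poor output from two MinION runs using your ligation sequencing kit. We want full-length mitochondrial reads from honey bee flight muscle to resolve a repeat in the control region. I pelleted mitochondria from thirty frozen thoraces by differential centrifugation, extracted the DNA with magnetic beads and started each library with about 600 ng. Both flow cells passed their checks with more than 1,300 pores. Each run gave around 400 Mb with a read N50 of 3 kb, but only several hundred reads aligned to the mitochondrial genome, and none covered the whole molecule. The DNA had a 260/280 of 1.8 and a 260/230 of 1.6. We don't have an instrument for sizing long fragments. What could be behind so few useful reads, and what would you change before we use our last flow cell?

Most likely, your DNA is mainly nuclear and already fragmented. Several hundred reads at these lengths is under 1% of your output, so enrichment matters more than total yield. I'd address these causes in order.

1. Freezing damages mitochondria and nuclei, so mtDNA escapes while chromatin contaminates the pellet. Use fresh thoraces, homogenize gently on ice and clear twice at 800 g for 10 minutes. Much nuclear DNA can survive clearing, so try a 10 minute intermediate spin to remove it, then pellet mitochondria from the supernatant at 13,000 g for 10 minutes. An intermediate force of 6,000 g suits moth thorax but may pellet bee mitochondria, so test 2,000 to 8,000 g on aliquots and check both pellets by qPCR for a mitochondrial and a nuclear gene. Treat the mitochondrial pellet with DNase, then stop with EDTA and wash before lysis. Avoid DNase with frozen material, where it can reach the mtDNA.

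2. Intact circles have no ends for adapter ligation, so you only sequence broken molecules. Linearize with a restriction enzyme that cuts your reference once, away from the control region. An exonuclease V digestion beforehand removes linear nuclear DNA, provided your circles have survived.

3. Bead extraction can shear DNA, and your 260/230 suggests carryover that could reduce yield. Use proteinase K, gentle phenol-chloroform extraction and wide-bore tips, then quantify by Qubit and use Long Fragment Buffer for the library cleanup.

First, realign your existing reads to the nuclear genome plus a doubled mitochondrial reference, without low-complexity masking. Mostly nuclear hits confirm poor enrichment. In the run reports, many idle pores suggest too little adapted DNA, whereas rapid pore loss suggests contaminants or blocking.

Before loading again, run cut and uncut DNA on a 0.6% agarose gel beside a lambda HindIII ladder. You want a distinct band near 16 to 17 kb after cutting, while a low smear means degradation. Your used flow cells may support a pilot after washing.

If you only have frozen bees or see no band, amplify across the control region, extending at about 60 to 62 °C because it is so AT-rich. PCR can alter repeat number, so compare independent reactions. Check your existing reads too, since any anchored on both sides of the repeat may already resolve it.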